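Anyone testing whether a bacterium can colour a fungus from a distance would expect well-fed fungus to give the clearest answer. In fact, dense growth barely colours, whereas sparse growth does, possibly because the inducer is divided among fewer cells. The crowded plate wrongly suggests that the organisms must touch.

The general point is that when a supply is fixed, each user's response depends on how many others are drawing on it. A weak response need not mean a weak ability to respond.

**Worked case**

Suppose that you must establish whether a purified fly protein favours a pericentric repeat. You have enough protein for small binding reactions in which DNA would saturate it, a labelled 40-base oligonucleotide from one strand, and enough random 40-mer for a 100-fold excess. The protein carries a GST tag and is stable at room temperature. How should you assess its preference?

These materials invite a competition gel, which would divide scarce protein among a crowd of DNAs. The protein corresponds to the inducer, and the added DNA to the extra fungal growth. The crowd here differs from the probe, but numbers can outweigh that difference. Despite a tenfold preference for the repeat, only about 9% of the shift would remain.

An abolished shift therefore cannot justify the word "nonspecific". Nor is thinning the crowd sufficient, since the labelled strand may be the poorer target. Order biotinylated versions of both strands, the duplex and scrambles matched for length and composition. Immobilize about 60 response units of each for surface plasmon resonance, titrate protein from 50 to 800 nM initially, and compare apparent dissociation constants. Confirm that GST alone does not bind.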